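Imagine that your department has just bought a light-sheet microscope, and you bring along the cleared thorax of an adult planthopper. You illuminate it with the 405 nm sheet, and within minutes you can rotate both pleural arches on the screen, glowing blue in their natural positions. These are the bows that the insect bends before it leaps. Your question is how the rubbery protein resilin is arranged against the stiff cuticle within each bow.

Most people would select everything blue and name it resilin. After all, resilin is famous for glowing blue. But it does that best under ultraviolet, near 320 nm. At 405 nm you are probably exciting it weakly, and you are making chitinous cuticle glow blue as well. This defeats the confocal, and delivering the same wavelength as a sheet changes nothing about the materials.

So give resilin another colour. Before clearing, expose the arches and bathe them overnight in Acridine Orange, at 0.01 mg/ml in PBS with 1% Triton X-100. Make sure that your clearing procedure leaves the dye in place. Now switch to the 488 nm sheet and collect from 520 to 580 nm. Stained resilin far outshines cuticle there, and an unstained thorax shows you how much background to remove. Mark that resilin first. Then use 405 nm, collecting from 410 to 465 nm, and mark whatever else glows as cuticle.

Remember that this dye can stain other things. Take a wide-field ultraviolet photograph beforehand, and trust your reconstruction only where the two agree.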